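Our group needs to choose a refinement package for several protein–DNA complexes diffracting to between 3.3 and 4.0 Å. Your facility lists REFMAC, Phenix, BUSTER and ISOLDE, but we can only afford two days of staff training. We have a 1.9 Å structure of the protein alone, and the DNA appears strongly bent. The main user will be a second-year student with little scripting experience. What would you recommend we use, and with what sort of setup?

I would use Phenix for refinement and ISOLDE for rebuilding, with one training day each. Neither needs scripting, though ISOLDE needs a good GPU.

In phenix.refine, start with rigid bodies, then use your 1.9 Å structure for reference-model restraints, releasing regions that change on binding. Add secondary-structure, base-pair and stacking restraints, torsion NCS where available, grouped B factors and TLS. Optimise the weights and omit waters.

Build the DNA from short B-form segments and let ISOLDE settle them into the bend, loosening stacking restraints at kinks. Anchor the sequence register independently if possible, ideally with a brominated base.

REFMAC with LIBG restraints is equally reasonable if your group already knows CCP4. There, run ProSMART restraints first and jelly-body separately afterwards, with automatic weighting. Omit riding hydrogens, which tend to raise REFMAC's Rfree slightly at this resolution, though complexes may differ, so compare both ways. Keep BUSTER for a second opinion on stubborn maps.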